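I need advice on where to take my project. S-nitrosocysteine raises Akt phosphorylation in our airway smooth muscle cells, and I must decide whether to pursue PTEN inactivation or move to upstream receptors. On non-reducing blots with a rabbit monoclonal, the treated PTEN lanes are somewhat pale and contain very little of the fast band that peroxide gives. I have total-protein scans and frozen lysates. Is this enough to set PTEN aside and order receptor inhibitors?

The natural first move is to calculate oxidized/(oxidized + reduced), find it small, and dismiss PTEN. However, the paleness may itself be the oxidation. S-nitrosocysteine can convert PTEN to a species that a monoclonal largely overlooks, even when peroxide behaves normally. This is known from only one antibody and cell type, so test it before ordering anything.

First, return to your scans. Let R be reduced PTEN divided by total lane protein, and compute **100 × (1 − R_treated/R_untreated)**. See whether that loss tracks phospho-Akt.

Next, find out whether the missing protein comes back. Remove leftover alkylator from treated and untreated lysates, and incubate aliquots with vehicle, 20 mM DTT, or 20 mM ascorbate for 30 minutes at 25°C, protected from light. Stop with 100 mM maleimide in non-reducing buffer and blot them side by side.

If DTT restores the band, PTEN was reversibly oxidized and remains a candidate, although causation needs its own test. If ascorbate fails while reducing a known S-nitrosothiol, a disulfide is likely. If neither helps, investigate degradation, irreversible oxidation, or incomplete reduction.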